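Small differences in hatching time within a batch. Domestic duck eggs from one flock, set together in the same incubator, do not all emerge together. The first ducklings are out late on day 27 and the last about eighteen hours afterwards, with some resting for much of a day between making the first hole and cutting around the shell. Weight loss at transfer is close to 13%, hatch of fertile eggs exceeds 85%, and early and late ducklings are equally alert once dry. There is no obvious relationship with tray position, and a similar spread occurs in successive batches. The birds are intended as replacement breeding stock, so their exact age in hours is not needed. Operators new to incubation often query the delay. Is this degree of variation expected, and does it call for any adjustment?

Yes, this is expected, and no adjustment is needed. Eighteen hours is a tight hatch window for ducks, and your weight loss, hatchability and duckling quality are all good. Small differences in egg size, storage time and embryo stage at laying account for the spread. The long rest after pipping allows the yolk to be drawn in and the membrane's blood vessels to shut down.

New operators can follow three rules:

1. Keep the hatcher closed and remove ducklings together once nearly all are dry, since yolk reserves sustain the early ones.
2. Allow 24 to 48 hours from pip to emergence without helping, as peeling early can cause fatal bleeding.
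3. Log first and last hatch times, and investigate only if the spread widens markedly or hatchability falls.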